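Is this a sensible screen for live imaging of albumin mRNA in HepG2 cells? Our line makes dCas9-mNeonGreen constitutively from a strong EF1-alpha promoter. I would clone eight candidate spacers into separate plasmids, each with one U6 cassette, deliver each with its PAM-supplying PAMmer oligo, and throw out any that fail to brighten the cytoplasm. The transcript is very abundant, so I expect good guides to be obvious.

Your rejection rule could discard good spacers. With strongly expressed dCas9 in U2OS cells, a single cassette can supply too little guide for visible labeling of abundant transcripts. Whether HepG2 behaves likewise needs checking.

Before screening, build mCherry-marked plasmids with three or six tandem cassettes for a couple of candidates. Run them beside the single-cassette versions, all with PAMmer, copy-matched non-targeting controls and equal total DNA. Compare cytoplasmic brightness and cytoplasm-to-nucleus ratios in marked cells, and verify gains by smFISH. Don't reject any spacer on a single-cassette negative alone.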